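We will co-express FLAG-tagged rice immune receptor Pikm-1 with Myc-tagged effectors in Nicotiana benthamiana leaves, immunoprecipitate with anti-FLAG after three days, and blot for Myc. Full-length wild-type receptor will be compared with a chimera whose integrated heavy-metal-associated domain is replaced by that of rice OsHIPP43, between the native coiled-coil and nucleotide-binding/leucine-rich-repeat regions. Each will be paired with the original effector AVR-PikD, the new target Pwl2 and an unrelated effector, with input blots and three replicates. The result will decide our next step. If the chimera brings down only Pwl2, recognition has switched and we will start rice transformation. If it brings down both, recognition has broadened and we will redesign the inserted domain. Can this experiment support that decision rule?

The rule treats co-immunoprecipitation as a measure of recognition, so it holds only if a band implies receptor activation and its absence implies none.

The tags and beads could contribute nonspecific binding, but the unrelated effector tests for general stickiness. Input blots expose poor expression, and wild-type Pikm-1 with AVR-PikD shows that the pull-down works. Cell death could deplete the proteins by day three, but Pikm-1 signals through a Pik-2 helper, which is not included. That protects the samples, although it also means that nothing in the experiment reports signalling.

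The inserted domain was chosen to bind Pwl2, but it also belongs to the family of host heavy-metal-associated domains that AVR-Pik effectors naturally target. It could therefore associate with AVR-PikD, particularly when both proteins are overexpressed, without binding tightly enough or in the right geometry to activate the receptor. The unrelated effector would not reveal this, because the association would be specific. A chimera that responds only to Pwl2 could thus bring down both effectors and be redesigned needlessly.

The integrated domain also helps determine whether the receptor pair stays at rest. Replacing it could produce a receptor that is active without any effector, or one that binds but cannot signal. Either could bring down only Pwl2 and be sent into months of rice transformation. Both branches of the rule can therefore give the wrong decision, and replication would simply reproduce the error.

The experiment consequently supports conclusions about association, and the decision should rest instead on a cell-death assay in N. benthamiana. Each receptor should be co-expressed with the helper intended for rice and with AVR-PikD, Pwl2 or the unrelated effector. A receptor-plus-helper treatment without effector is needed to detect autoactivity, which would have to be resolved before specificity could be read. Death with both AVR-PikD and Pwl2, against quiet controls, indicates broadened recognition. Death with Pwl2 alone, while the wild type responds to AVR-PikD, indicates a switch and justifies transformation, even if AVR-PikD still co-precipitates.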